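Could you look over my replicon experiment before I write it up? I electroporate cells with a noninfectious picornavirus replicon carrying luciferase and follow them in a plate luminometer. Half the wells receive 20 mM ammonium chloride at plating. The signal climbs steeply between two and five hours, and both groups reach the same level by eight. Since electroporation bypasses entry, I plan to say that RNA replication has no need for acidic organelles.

That claim could dismiss a real requirement. A dose tolerated from the outset can sharply lower viral RNA when it first arrives during exponential growth. Evidence for this is narrow, so test your replicon directly.

Give separate wells their first 20 mM dose at plating or at half-hour intervals through six hours, matching medium changes in controls. At eight hours, calculate log10(treated/control) for luminescence and RNA, since light also reflects translation. A dip marks a drug-sensitive window. Claim independence only if every start time is harmless and a probe confirms neutralized vesicles.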